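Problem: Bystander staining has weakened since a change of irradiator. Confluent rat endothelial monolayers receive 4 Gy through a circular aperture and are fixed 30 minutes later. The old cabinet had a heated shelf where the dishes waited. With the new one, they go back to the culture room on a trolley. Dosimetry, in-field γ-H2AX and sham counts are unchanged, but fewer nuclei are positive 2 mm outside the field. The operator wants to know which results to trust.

Likely cause: Suspect the trolley ride. Bystander cells appear to pass on and renew the signal, helped by messengers such as ATP that collect in the still medium just above them. Sloshing probably disperses these into the bulk liquid and weakens the relay. Normal in-field staining does not exclude this, because that damage is mostly direct. Neither do normal shams, which never had a radiation-induced signal.

Remedy: Fit a warm plate in the new cabinet. Make all additions before exposure, then leave the dishes and their medium untouched until you fix them in place.

Confirmation: Run stationary and trolley dishes on the new machine with identical fixation times and separate shams. Mark the field with radiosensitive film. In a preselected band outside it, find the percentage of positive nuclei and subtract the corresponding sham value. Stationary excess minus trolley excess gives the loss due to handling. Keep these absolute values even if you also normalise to the border.

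Limits: Support for the movement effect is narrow, and dilution is an inferred mechanism. Until your check is complete, label the trolley results as probably too low, without rescaling them.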